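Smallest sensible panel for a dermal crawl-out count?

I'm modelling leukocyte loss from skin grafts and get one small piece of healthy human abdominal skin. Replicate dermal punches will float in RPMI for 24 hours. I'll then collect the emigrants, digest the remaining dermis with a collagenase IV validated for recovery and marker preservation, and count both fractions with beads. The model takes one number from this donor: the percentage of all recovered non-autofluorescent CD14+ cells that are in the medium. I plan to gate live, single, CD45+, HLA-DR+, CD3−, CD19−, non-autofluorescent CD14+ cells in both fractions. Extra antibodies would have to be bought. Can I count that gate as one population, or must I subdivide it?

What I need from this gate is a numerator and a denominator defined in the same way. A crawl-out count works when the cells can be recognized in both the medium and the tissue, and when recovery does not strongly favor either compartment. The question is whether hidden subsets would break either condition.

Non-autofluorescent dermal CD14+ cells are not necessarily uniform. They can include monocyte-derived macrophages and cells with dendritic features, which may leave at different rates. That would matter if I wanted a rate for each lineage or meant to predict tissue of different composition. Here, though, the model asks for the percentage of the whole gate found in the medium. That is already the abundance-weighted average of its subsets. If I split them and added their counts back together, I would get exactly the same number.

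Could unwanted cells distort it? The strongly autofluorescent resident macrophages tend to stay behind and would inflate the denominator, but I already exclude them. CD45 removes stromal cells, CD3 and CD19 remove T and B cells, and requiring HLA-DR excludes most granulocytes. I see no remaining contaminant that justifies buying an antibody.

Digestion would be my main worry, because only the retained fraction sees enzyme, and lost cells or clipped CD14 would exaggerate emigration. The collagenase is validated for both recovery and marker preservation, however, and beads put the two fractions on an absolute scale. Some cells may die or alter CD14 during culture, but my endpoint concerns cells recovered at 24 hours, and subset markers would not reconstruct the starting population anyway. One donor limits generalization however finely I gate.

I will count the gate as one population and buy no extra antibodies. The model gets 100 times the bead-corrected count in the medium, divided by the combined medium and digest counts, summed across punches. I am confident that this panel is sufficient for the stated quantity.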